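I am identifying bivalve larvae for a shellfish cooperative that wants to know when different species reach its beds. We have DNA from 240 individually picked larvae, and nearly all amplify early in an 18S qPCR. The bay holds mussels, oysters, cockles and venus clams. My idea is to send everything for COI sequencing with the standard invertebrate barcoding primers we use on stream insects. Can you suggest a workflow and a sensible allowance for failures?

Don't set that allowance from your 18S results. They show that DNA is present, whereas COI primer sites vary widely among bivalves. Primers that perform well on insects can miss whole groups despite plentiful template, which would distort your seasonal calendar.

Download COI references for the local species and align mussels, oysters, cockles and clams separately, splitting any group that remains too diverse. For each, pick a pair amplifying roughly 200 bases that distinguish its species. Insist on well-matched 3′ ends, and move an awkward primer instead of adding many ambiguous bases. A single, highly degenerate pair would leave only a small share of its molecules matching any given larva.

Check the pairs for dimers and combine them in one PCR, starting at 0.2 µM per primer. Sequence the purified products and match them to your references.

I have no dependable success rate for this material. Get one by testing diluted DNA from identified adults of every group, followed by a small batch of larvae. If a larva is strong for 18S but blank for COI, investigate primer coverage before rerunning it.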